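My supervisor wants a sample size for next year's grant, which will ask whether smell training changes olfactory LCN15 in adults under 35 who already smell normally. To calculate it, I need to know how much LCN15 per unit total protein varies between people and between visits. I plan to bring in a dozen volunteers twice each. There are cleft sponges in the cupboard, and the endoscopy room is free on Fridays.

My sample size will only be as good as my variance estimate, and that needs readings inside the ELISA's range. The sponges put this at risk. They go exactly where they are aimed and collect plenty of protein, but in this kind of volunteer a head-down lavage has some ten times more LCN15 for the same amount of protein. Sponge readings stuck below the lowest standard would distort the spread I am trying to estimate.

Each visit will therefore involve 1 mL of saline at 37 °C, left in one nostril for 1 minute while the person is face down with knees bent and forehead on the floor. Once they stand, the collected fluid goes into liquid nitrogen and then the −80 °C freezer. I will dilute to 2.5 µg/mL total protein, calculate the ratios and estimate the variances with the low values left in.

If we ever recruit people with smell loss, I will have to compare the methods afresh. For this grant, I will specify lavage for both the preliminary visits and the main study.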